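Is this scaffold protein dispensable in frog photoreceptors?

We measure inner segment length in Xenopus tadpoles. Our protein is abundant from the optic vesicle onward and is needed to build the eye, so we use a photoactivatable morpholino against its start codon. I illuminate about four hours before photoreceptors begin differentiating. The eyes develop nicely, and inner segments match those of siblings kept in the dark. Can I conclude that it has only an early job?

Not yet, because the cells may have differentiated with plenty of scaffold left. Light frees the morpholino, which then binds the message and stops new synthesis. Everything made beforehand keeps working until it decays, so the necessary head start can approach a day.

Calculate illumination time as differentiation onset minus about 22 hours. For polarity proteins in zebrafish photoreceptors, that means 30 hours post fertilization for an onset at 52, and a ten-hour lead can do almost nothing. The evidence behind that figure is narrow, and it may not transfer to your protein or rearing temperature. Pilot leads of 28, 22, 16 and 10 hours, and stain for the scaffold at onset. Go earlier if it persists.

You will be illuminating while the eye is still forming, but residual protein will probably cover that period for a while. Use the latest time that gives a clear phenotype with intact retinal layers, keep your dark siblings, and count photoreceptors before measuring them. Normal lengths suggest dispensability only once you have shown that the protein was depleted.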